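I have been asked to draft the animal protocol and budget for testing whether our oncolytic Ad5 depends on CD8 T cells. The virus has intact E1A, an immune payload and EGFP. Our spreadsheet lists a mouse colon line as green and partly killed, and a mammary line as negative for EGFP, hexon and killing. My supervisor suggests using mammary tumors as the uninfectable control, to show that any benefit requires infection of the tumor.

That control only works if the mammary cells really are uninfected, and the spreadsheet cannot tell me so. They could be expressing E1A in a stalled infection and raising MHC I and CD80 while staying dark. If those tumors then shrank, I would wrongly conclude that tumor infection is unnecessary.

Before counting cages, I need E1A blots of both lines at 24 and 48 hours, using 0, 10, 100 and 1,000 PFU per cell. I will include permissive human cells and a sample washed immediately to reveal input material. New E1A would make the mammary line a candidate treatment model. I can treat it as uninfected only if E1A is undetectable at the top dose with the human control working.

For each retained model, I will budget for vehicle, live virus, UV-inactivated virus and unarmed vector, plus CD8 depletion. Five intratumoral doses of 7.5 × 10^8 PFU are a starting point. Any payload claim will require measured payload expression. Support for responses in dark lines is thin, and E1A does not guarantee one, so I will schedule a pilot first.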